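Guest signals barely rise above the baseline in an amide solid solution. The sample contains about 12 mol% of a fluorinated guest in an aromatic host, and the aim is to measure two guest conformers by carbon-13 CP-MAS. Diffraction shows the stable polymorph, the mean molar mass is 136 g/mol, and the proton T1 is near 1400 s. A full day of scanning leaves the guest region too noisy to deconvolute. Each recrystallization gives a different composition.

Slow proton recovery is limiting you to about fifty scans a day. Light grinding without additives is unlikely to close that gap. Hard, solvent-free milling with a paramagnetic salt can take T1 to about 1 s and leave the polymorph unchanged. Do not dismiss it using T1 ≈ R²/(π²D), where D is the spin-diffusion coefficient, because the answer depends heavily on the guessed domain radius R.

1. Keep a reference portion and collect its powder pattern.
2. Add 1.6 mg of anhydrous CuCl2 per 100 mg of sample, giving about 1.6 mol%, and ball-mill dry at 30 Hz for 30 minutes.
3. Confirm that the reflections have not moved and that no halo or new phase has appeared. Otherwise, mill fresh material less vigorously.
4. Measure saturation recovery over 0.01–30 s, with several longer points.
5. Scan overnight at intervals of 1.3 × T1, then deconvolute.
6. Cross-check the populations against an undoped crystal's refinement, since milling could alter them.

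The settings are unoptimized and thinly tested. Solvates, metastable forms and easily amorphized or copper-reactive solids may not survive.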